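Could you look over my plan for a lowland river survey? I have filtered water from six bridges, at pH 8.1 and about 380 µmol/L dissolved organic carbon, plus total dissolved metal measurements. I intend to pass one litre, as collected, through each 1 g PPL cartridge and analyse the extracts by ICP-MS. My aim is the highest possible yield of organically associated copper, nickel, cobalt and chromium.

Make one change: bring each filtrate to a measured pH of 2 with trace-metal-grade HCl. Untreated water keeps its complexes intact, but most are charged and run to waste. Acid breaks some apart while improving carbon capture about fourfold, and the capture wins. You should get roughly twice the copper and nickel, four times the cobalt and tens of times the chromium.

Condition with methanol followed by 0.01 M HCl, and load slowly. Rinse with two cartridge volumes of that acid, dry under nitrogen, and elute with at least 5 mL methanol. Weigh the eluate, dry an aliquot completely, and sonicate it for 10–15 minutes in 1 M nitric acid containing rhodium as internal standard.

The evidence covers few rivers, so extract replicates from one bridge at both pH values. Subtract blanks, especially for chromium. Report metal extractable by PPL at pH 2, without claiming that native complexes survived. If you later sample down to salinities of about 17 or more, expect the copper and nickel benefit to disappear.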